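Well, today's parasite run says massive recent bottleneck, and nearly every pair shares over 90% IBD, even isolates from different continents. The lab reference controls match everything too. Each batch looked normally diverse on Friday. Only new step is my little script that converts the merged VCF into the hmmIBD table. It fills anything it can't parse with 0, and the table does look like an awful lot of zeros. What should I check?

The zero fill is almost certainly your bottleneck. In hmmIBD, 0 is a real allele and missing data must be -1, so every unparsed call has become a shared reference allele. Change the fill to -1 for missing calls, and make the script stop and print anything else it doesn't recognise. Then find out why there were so many.

My first suspect is the genotype parsing. The script may expect 0/0 and 1/1 but meet haploid calls, phased calls such as 1|1, or the whole field with depths attached. The other likely source is the merge: if the batch VCFs listed only their own variant sites, sites absent from a batch become missing for all its samples.

To tell these apart, pull the GT field for about 20 sites with bcftools query and compare it with your table, including a control that should differ from the reference genome. Alternate calls turning into zeros implicate the parser, and building the table from that query output is the easy fix. Missing calls in blocks by batch implicate the merge. In that case, joint genotype from the gVCFs, or fall back on sites well called in every batch. Avoid the merge option that sets missing calls to reference, which recreates the problem.

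When rebuilding, keep biallelic core genome SNPs, set heterozygous calls to -1, and drop mixed infections, along with sites and samples missing more than about 10 to 20%. The table should be tab separated and sorted, with numeric chromosome, position and then one column per sample. Have the script confirm that each sample's reference, alternate and missing counts match the filtered VCF.

Before the full rerun, put one of Friday's batches through it. You should recover Friday's diversity, with replicates of a control strain near 100% IBD. In the full set, pairs from different continents should be near zero. Discard today's bottleneck estimate and anything else made from that table.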